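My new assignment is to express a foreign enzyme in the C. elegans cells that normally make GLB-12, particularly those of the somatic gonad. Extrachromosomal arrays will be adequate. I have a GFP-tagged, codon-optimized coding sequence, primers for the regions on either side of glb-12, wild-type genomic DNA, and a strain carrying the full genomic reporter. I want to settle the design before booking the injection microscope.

Ordinarily I would put the coding sequence between the two flanks, add synthetic introns, and inject, but that discards something glb-12 needs. Its flanks give somatic gonad expression only in the presence of its own introns, and synthetic ones are no replacement. A perfectly assembled cassette could be silent in my target tissue.

I can still use that simple cassette if the native introns travel with it. I will make three short, purified genomic amplicons, with intron 1 in the first, introns 2 and 3 in the second, and intron 4 in the third. Each goes into the mix at 2–6 ng/µL. The linear enzyme cassette goes in at 25 ng/µL, and myo-2p::mCherry at 2.5 ng/µL. Presumably the introns act on the promoter once everything is joined in one array.

The support for this is only qualitative, so I will inspect somatic gonad GFP in ten or more animals across several lines. The genomic reporter will show me what to expect, and lines injected without amplicons will show what they add.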